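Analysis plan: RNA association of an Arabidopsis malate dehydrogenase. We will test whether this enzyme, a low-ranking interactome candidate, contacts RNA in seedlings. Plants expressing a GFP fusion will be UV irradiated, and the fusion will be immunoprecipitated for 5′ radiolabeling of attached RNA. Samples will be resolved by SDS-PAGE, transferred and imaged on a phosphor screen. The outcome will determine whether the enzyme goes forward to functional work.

The unit of analysis will be each GFP-reactive species. Scoring only the principal band could wrongly reject the enzyme, because label can reside entirely on a minor, slower form. Support for that pattern extends only to unquantified gels of yeast Cyp4, so we will look for it without presuming it.

1. We will run untagged and unirradiated seedlings beside the test sample, probe the radioactive membrane for GFP and align the images. A species will count as labeled if signal lies at or just above it and is absent from both controls. A labeled principal band will receive the conventional interpretation.

2. Signal that corresponds to no GFP species will prompt a denaturing repurification to test for a co-purifying protein.

3. Before any subpopulation is claimed, we will compare tissue ground directly in denaturant with extract sampled over time. This matters most for faster bands, since fragments formed in plant extracts can carry most of the label. The unirradiated sample cannot substitute, because it also undergoes lysis. If a band accumulates, we will try protease inhibitors or a fusion at the opposite terminus.

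4. We will estimate each form's abundance from unirradiated input, as immunoprecipitation can enrich a minor form and crosslinking may stabilize it.

5. If a condition that raises the enzyme's interactome enrichment is available, we will ask whether the form's input level and label increase together. Agreement will be described as a correlation, since RNA availability may also change.

6. An unlabeled principal band will be recorded as having no detectable label. It will not be termed inactive, because a form that barely labels can still hold RNA.

A labeled form that builds up in extract will be classed as a probable handling artifact, with the enzyme retained as a candidate binder. A GFP-reactive form labeled only after UV and present on direct denaturation will be reported as a candidate RNA-binding subpopulation and taken forward for identification.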